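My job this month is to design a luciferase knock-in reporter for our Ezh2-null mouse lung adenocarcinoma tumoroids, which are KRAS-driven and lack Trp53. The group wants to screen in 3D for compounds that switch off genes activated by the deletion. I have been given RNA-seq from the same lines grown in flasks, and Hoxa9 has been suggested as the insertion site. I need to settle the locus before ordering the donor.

A Hoxa9 reporter would probably be dark before I added any compound. In this model, Hox derepression belongs to monolayers. Null tumoroids keep H3K27me3 at Hox promoters, and the genes stay silent, as they do in tumors. The flask data therefore cannot choose my locus. I should look at lung-lineage genes that lose the mark, starting with Foxp2. Since the evidence comes from one model, I will first measure absolute expression and H3K27me3 in both genotypes as tumoroids, in our screening medium. I will order only for a clearly induced gene whose peak falls at least twofold.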